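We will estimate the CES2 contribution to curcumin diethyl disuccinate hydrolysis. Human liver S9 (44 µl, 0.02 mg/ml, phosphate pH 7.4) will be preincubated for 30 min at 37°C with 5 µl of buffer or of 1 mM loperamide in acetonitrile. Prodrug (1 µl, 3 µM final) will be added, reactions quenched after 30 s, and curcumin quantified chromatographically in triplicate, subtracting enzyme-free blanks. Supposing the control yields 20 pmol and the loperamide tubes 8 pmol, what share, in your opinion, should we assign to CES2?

Your numbers give a 60% drop, but the tubes differ in more than loperamide. Adding 5 µl of stock to a 50 µl reaction gives 100 µM inhibitor and also 10% acetonitrile, while the control receives buffer. Solvent is normally kept at or below about 1% in these assays. Thirty minutes at 37°C in ten times that amount, with very little protein present, could substantially change esterase activity, most likely lowering it. It can also change how much of this lipophilic prodrug stays dissolved and off the tube walls. A solvent effect of tens of percent is plausible, and enzyme-free blanks cannot correct for damage to the enzyme. If acetonitrile alone lowered the yield to 12 pmol, loperamide would be inhibiting only a third of the remaining activity. If it lowered it to 8 pmol, there would be no evidence for CES2 at all.

Loperamide itself is a secondary concern. It prefers CES2, but 100 µM is far above the low micromolar concentrations needed to inhibit that enzyme, so some inhibition of other esterases is possible.

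The remaining steps look less troublesome. Phosphate at pH 7.4 allows spontaneous ester hydrolysis and curcumin degradation, but both should be small over 30 seconds, and the blanks cover the former. The prodrug's solvent and the quench are common to both arms. Forming 20 pmol from 150 pmol is modest conversion, although curcumin requires two cleavages, so the readout omits any monoester.

I would not assign CES2 a share from these data. The 60% is the combined effect of loperamide and acetonitrile and probably overstates it, by an amount only a test can establish. Repeat with a concentrated stock giving no more than 1% solvent, matched in controls and blanks, and titrate loperamide over roughly 1–100 µM. Then calculate the share from the inhibition plateau relative to the vehicle control.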